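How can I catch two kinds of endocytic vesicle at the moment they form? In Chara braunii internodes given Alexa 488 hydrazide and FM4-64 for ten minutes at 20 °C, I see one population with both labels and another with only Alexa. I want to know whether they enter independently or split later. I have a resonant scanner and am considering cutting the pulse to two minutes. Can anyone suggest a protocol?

A shorter pulse is unlikely to help. This Alexa dye needs around ten minutes of loading plus washing, so you will miss the earliest vesicles anyway. More importantly, brief labelling may itself create your two populations. If the wall slows one tracer more than the other, early vesicles receive just one.

Test that by letting both tracers penetrate while cold holds endocytosis still.

1. Prepare a chloroplast-free window at least one day early by shining intense blue light on about 200 by 150 µm for three minutes.
2. Give the cells ten minutes in chilled artificial fresh water.
3. Transfer them to a mixture of 2 mM Alexa 488 hydrazide and 10 µM FM4-64 for 45 minutes on ice. Above all, include both from the start. Much less Alexa is hard to see, while doubling it produces troublesome wall background.
4. Remove free dye with ice-cold medium, trying ten minutes first. The wall will stay somewhat fluorescent, but a cell viewed straight away should lack internal spots.
5. Leave the cells at room temperature for roughly 40 minutes.
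6. Record the streaming endoplasm through the window, using your fast scanner to keep the channels aligned.
7. Work out, cell by cell, the number of spots with both labels divided by the number with Alexa. Pearson's coefficient answers a different question, so list it separately.

Run your original pulse in parallel with the same chase. Should the Alexa-only population shrink to a small remnant, it probably came from staining or detection. Should it remain, increase the time on ice until overlap no longer improves, and make sure you could detect faint FM4-64. Only then consider independent entry or later splitting.

This approach has had little validation. Better overlap would neither prove wall retention nor exclude all sorting, particularly as you are changing loading time along with temperature.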